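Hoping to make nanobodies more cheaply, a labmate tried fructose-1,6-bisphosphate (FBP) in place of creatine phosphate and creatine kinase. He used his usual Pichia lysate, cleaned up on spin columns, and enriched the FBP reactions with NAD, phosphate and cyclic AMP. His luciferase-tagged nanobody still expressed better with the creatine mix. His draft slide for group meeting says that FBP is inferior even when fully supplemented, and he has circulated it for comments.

The slide would blame FBP for a weakness that may come from the spin columns. Desalting probably depletes small molecules required by glycolysis, on which FBP depends and creatine kinase does not. "Fully supplemented" is also unjustified, because the missing components are unidentified, and supplying NAD, phosphate and cyclic AMP does not appear to make up for them.

The essential next step is a fresh lysate that has undergone neither gel filtration nor dialysis. With Pichia, this alone can turn the order around, leaving FBP with something like double the creatine yield. That margin is not firmly established, so he should measure it. He can put some of the new lysate through his columns and assay both sources in both preparations, beginning with 20 mM source and 35% lysate, alongside template-free controls.

His supplements should not carry over automatically, since NAD can cut production in crude lysate. He should run all eight presence-or-absence combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate, keeping only what helps. The slide can wait until each source is tuned and retested in independent preparations.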